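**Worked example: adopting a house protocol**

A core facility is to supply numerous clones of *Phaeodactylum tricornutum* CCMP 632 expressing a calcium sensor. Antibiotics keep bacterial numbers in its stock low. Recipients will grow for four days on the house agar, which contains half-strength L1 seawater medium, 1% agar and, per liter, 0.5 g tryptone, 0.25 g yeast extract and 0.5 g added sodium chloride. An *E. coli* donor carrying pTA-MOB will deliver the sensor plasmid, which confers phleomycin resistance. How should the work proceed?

Most workers would simply use the house plates and perform a standard conjugation. Here that is the correct choice.

Recipient preparation does limit yield when antibiotic-maintained CCMP 632 is grown on minerals alone. In such cultures, four days on agar with 5% LB broth more than doubles both the number of cells harvested and the colonies recovered per cell. A protocol that supplies broth only during mating thus sacrifices more than half its colonies.

Although the house recipe never mentions LB, its ingredients settle the matter. A liter of the common Miller formulation contains 10 g tryptone, 5 g yeast extract and 10 g sodium chloride. Five percent of those amounts is exactly what the facility adds. The recipients already receive the supplement, and the ordinary procedure applies.

1. Incubate the diatoms on house agar for the planned four days, at 18°C with 14 hours of illumination daily.
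2. Scrape up the lawn and prepare a suspension of 5 × 10⁸ cells/mL.
3. Collect 50 mL of donor culture at an OD600 of 0.8–1.0, and take up the pellet in 600 µL of SOC medium.
4. Spread a mixture of 200 µL of donor and 200 µL of diatoms on fresh house agar. Leave it unlit for 90 minutes at 30°C.
5. Restore growth conditions for two days, because cells placed directly under selection produce hardly any colonies.
6. Suspend the cells in L1 and transfer a portion to half-strength L1 agar containing 20 µg/mL phleomycin, without the broth ingredients. Allow 7–10 days for colonies to form.

Neither further broth nor a preliminary medium comparison is needed. The facility should make the sensor lines on its existing plates.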